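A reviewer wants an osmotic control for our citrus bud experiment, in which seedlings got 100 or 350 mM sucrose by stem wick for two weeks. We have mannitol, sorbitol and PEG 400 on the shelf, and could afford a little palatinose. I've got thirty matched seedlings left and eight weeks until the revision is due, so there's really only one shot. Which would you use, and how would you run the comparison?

I'd use mannitol, matched to the osmolality of your sucrose solutions. It's the conventional control, and citrus doesn't use it as a major transport sugar. Its weakness is that it can accumulate and scorch leaves over two weeks, so pilot it first. Sorbitol is a reasonable backup, while PEG 400 brings its own toxicity concerns. Palatinose is a closer chemical match, but can trigger sugar signaling and has promoted bud growth in other species, so a response would be hard to interpret.

Check delivery too. From roughly 300 mM, sucrose can crystallize along even covered wicks, so your 350 mM plants may have received less than intended.

- Spend two weeks testing 350 mM on six seedlings, three per compound: one by wick and two through a freshly cut petiole kept immersed and trimmed after a week. Watch uptake, wicks, leaves and wounds, and whether the petioles drop, as they may in citrus. Keep mannitol at room temperature and sleeve the wicks, because it also crystallizes as it dries.
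- Randomize the other 24 to water, 350 mM sucrose or matched mannitol, eight each, blocked by size. Repeating water and sucrose is essential, since the earlier run can't serve as a concurrent control.
- Test only the high dose, because it's the stronger osmotic challenge and five groups would leave you thin on replication. Use 100 mM by wick instead if your main claim rests on it, or if the pilot plants scorch or neither route delivers.
- Keep the original conditions and two-week duration, and the wicks if they stay clear and flowing. Otherwise feed all three groups by petiole and tell the reviewer why. Weigh reservoirs at each change, with evaporation blanks, because equal concentrations don't guarantee equal doses.

Choose one primary bud measurement beforehand, score it blind and treat the seedling as the replicate. Report sucrose versus mannitol directly, with a confidence interval, alongside uptake and any injury.

If mannitol resembles water and sucrose repeats its effect at similar uptake, you've answered the reviewer. If mannitol reproduces part of the effect, report an osmotic contribution. If it damages the plants or barely goes in, say that the control is inconclusive and soften the claim. You should finish by week five, leaving time to write.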